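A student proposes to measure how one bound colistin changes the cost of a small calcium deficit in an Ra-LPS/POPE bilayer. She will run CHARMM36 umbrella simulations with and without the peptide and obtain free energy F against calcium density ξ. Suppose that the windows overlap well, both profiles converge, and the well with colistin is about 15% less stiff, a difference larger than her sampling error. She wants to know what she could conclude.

Question 1. What is the usual analysis, and where can it fail?

One fits F = k(ξ − ξ₀)² + c near each minimum and compares the stiffnesses k. This can mislead when equal densities represent different physical states. In Martini 2, for instance, calcium depletion freezes the LPS patch, and colistin causes freezing at a smaller deficit. Overlap and convergence do not test for that.

Question 2. Does that failure affect her project?

It does not, because her force field is CHARMM36. With this bilayer and either zero or one colistin, the freezing does not appear. The two profiles can be compared directly, with no windows set aside on that account.

Question 3. What should she conclude?

A small deficit δ from the preferred density costs kδ², so lowering k by about 15% lowers that cost by the same proportion. She should keep her analysis and report, with its uncertainty, that one colistin makes a small calcium deficit slightly cheaper in the CHARMM36 model.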